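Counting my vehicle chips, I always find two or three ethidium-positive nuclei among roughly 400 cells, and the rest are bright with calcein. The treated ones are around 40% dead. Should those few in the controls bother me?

No, those few shouldn't bother you. Two or three in 400 is over 99% viability, and healthy cultures always have the odd dead cell from normal turnover and handling. With the rest bright with calcein, your controls look good, and 40% death in the treated chips is far above that background.

Report the vehicle value alongside the treated one, with no need to subtract it, and treat each chip as a replicate. Keep the total cells per field in your records too, since dead cells can wash off and make 40% an underestimate.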